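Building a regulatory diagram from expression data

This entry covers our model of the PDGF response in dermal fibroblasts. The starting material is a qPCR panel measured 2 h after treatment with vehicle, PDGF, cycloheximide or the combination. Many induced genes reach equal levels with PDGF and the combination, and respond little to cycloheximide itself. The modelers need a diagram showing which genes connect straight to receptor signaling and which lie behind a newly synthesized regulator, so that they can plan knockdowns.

Collect earlier samples before drawing connections. Genes that need new protein can be inhibited at 1 h and recover by 2 h, so the existing panel could put them in the wrong tier and misdirect the knockdowns. The likely cause is that cycloheximide activates stress kinases and prevents production of feedback repressors. A small response to the drug alone does not protect against this.

1. Measure the PDGF response at 0.5, 1, 2 and 4 h to locate each onset. Do not assign tiers by speed, because secondary genes can rise within an hour and primary genes can start late.
2. Collect vehicle (U), PDGF (S), cycloheximide (C) and combination (B) samples at onset and later, usually 1 and 2 h. The onset sample matters most because it precedes recovery. Begin with 20 μM drug added 10 minutes ahead, and match its exposure in C.
3. Calculate 1 − (B − U)/(S − U) from linear quantities. Use only times with significant induction, since a small denominator makes the ratio unstable.
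4. Also calculate 1 − (B − C)/(S − U), which treats the drug's own effect as additive. Mark connections that change as uncertain.
5. Put genes in the immediate early tier only if inhibition remains below 20% from onset, including superinduced genes. Early inhibition of 20–80% means probable second phase, whatever happens later. Above 80%, with no drug-only effect, means clear second phase.
6. Graph all four conditions to expose recovery. Immediate early genes often overshoot with the drug by 2 h, so simple equality warrants a closer look.
7. Leave resistant genes with only 2 h data unassigned, so that the model does not inherit a guess.

These thresholds are conventions drawn from grouped transcripts in one cell type under one stimulus. Check them against your graphs, and draw partial dependence with dashed arrows, since it suggests only that full induction requires new protein.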